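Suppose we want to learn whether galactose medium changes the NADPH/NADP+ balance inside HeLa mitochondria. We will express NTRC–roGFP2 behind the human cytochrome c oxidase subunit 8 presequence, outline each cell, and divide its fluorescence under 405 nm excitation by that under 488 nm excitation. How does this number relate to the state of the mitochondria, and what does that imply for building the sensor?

Every fluorescent sensor molecule contributes to the signal, wherever it sits. Let M and C be the background-corrected mitochondrial and cytosolic intensities. Assuming that other compartments contribute negligibly,

R = (M405 + C405) / (M488 + C488).

Define w = M488 / (M488 + C488), and let Rm and Rc be the ratios in the two compartments. Substitution gives

R = w × Rm + (1 − w) × Rc.

Thus R reports mitochondria only when w is near one. Calibration with dithiothreitol and peroxide cannot establish that, because cytosolic sensor responds too.

The linker decides w here. With a 45-residue Gly/Ser/Ala linker, the sensor glows in the cytosol despite its presequence, so R is essentially Rc. Import probably fails, but the derivation needs only the location. With the 30-residue linker, the sensor reaches mitochondria, and its NADPH response in vitro is essentially unchanged.

Therefore, join the presequence, complete NTRC, the 30-residue linker and roGFP2 in that order. Confirm overlap with a mitochondrial dye, and only then read R as Rm.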